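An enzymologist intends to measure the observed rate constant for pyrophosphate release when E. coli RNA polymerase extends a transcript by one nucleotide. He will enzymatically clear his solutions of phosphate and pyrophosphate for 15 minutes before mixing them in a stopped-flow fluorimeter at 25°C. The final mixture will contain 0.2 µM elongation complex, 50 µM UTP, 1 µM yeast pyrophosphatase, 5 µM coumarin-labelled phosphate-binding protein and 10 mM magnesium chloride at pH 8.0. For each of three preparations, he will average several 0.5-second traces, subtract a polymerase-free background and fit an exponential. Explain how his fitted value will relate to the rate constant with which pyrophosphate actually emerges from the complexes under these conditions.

Let's start with a complex waiting in its syringe. During the 15-minute cleanup it has no UTP, so the pyrophosphate we want doesn't yet exist, and stalled elongation complexes normally survive such a wait. After mixing, it binds UTP, closes its active site, forms the bond and releases pyrophosphate. At 50 µM UTP, we might roughly expect that to take a few tens of milliseconds.

Now we follow the pyrophosphate, asking whether detection takes longer than its production. It meets 1 µM pyrophosphatase, five times the most pyrophosphate the complexes can make, so there is no queue. With capture around 10⁸ per molar per second and turnover of a few hundred per second, it becomes free phosphate in roughly 5–15 milliseconds. The binding protein reports that within a few more, and 5 µM sensor comfortably accommodates the maximum 0.4 µM phosphate. A conventional, dilute phosphate mop acts too slowly to compete.

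We therefore expect a short lag followed by a rise governed mainly by the polymerase. Detection would dominate if release approached a hundred per second or more, which is less likely at this UTP concentration. Doubling the pyrophosphatase would check that margin.

His fitted value should approximate the actual observed rate constant for pyrophosphate emergence, erring modestly low if he forces the exponential through the initial lag. That constant includes UTP binding and incorporation, so the microscopic dissociation step itself may be much faster.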